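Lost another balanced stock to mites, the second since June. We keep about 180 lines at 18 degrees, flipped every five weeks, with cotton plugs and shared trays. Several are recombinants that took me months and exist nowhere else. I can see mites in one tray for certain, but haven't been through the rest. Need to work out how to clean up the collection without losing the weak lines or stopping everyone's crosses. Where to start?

Start by isolating the infested tray and securing the irreplaceable recombinants. Crosses can continue in a clean area.

1. Inspect every tray under a scope, precious lines first, and separate clean from suspect.
2. Transfer only mite-free adults from affected lines, then flip every two to three days, three times. Quarantine for two generations.
3. Keep weak lines' old vials, isolated, until larvae appear in the new ones. If mites persist, transfer individually cleaned pupae.
4. Freeze discards, wash trays, and wipe shelves and CO2 pads with 70% ethanol.
5. Replace loose cotton with dense cellulose acetate plugs, stop sharing trays, and flip every three to four weeks, since old vials breed mites.

Keep duplicates of unique lines in another room, and simply reorder infested stock centre lines.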